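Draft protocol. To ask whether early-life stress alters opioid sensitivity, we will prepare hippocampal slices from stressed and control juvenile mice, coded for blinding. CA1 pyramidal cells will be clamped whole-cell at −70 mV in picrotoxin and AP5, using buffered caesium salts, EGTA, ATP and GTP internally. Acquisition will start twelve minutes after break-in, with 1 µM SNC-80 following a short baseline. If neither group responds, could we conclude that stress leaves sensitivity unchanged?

Comments. Both groups have their cytoplasm diluted by the same artificial solution before anything is measured. A shared preparation step can erase a real difference if it pushes every sample to the same limit. Stripping out an endogenous suppressor does just that to responses that depend on overcoming it.

This internal lets polyamines escape, freeing calcium-permeable AMPA receptors. EPSCs can more than double during your unrecorded twelve minutes, even at −70 mV. Both groups might then ignore the agonist, and a true effect of stress would be missed.

The pipette needs spermine. When it is present, δ agonists and tianeptine can potentiate these currents without GABA-A disinhibition, apparently by reducing postsynaptic polyamine block. The evidence across laboratories is uneven, so establish the response in controls first:

1. Add 100 µM spermine to the internal, and interleave cells lacking it.
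2. Stimulate every 6–10 seconds from break-in, at about 20% of the maximal response.
3. Divide the mean EPSC at 10–15 minutes by that of the opening 30 seconds. Treat a large rise as possible washout.
4. Measure SNC-80's effect after 10–20 minutes. If you substitute a µ agonist, whose direct action is unsettled, also run field recordings with and without picrotoxin.
5. Once controls respond, compare the two groups with spermine in every pipette.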